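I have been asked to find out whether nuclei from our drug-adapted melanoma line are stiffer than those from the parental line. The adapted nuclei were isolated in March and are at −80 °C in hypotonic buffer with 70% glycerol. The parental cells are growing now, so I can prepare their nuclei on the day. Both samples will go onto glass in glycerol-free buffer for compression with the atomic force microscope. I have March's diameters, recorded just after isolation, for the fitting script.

Ordinarily I would match buffers and reuse those diameters, but washing out glycerol need not restore size. Nuclei stored this way can stay about a quarter narrower and a third lower. That would spoil my fits, and since smaller nuclei tend to read stiffer, storage could pass for drug adaptation. I will store the parental nuclei identically, or isolate both afresh, then fit each nucleus with its own width and height at matched indentation and frequency. Evidence for the shrinkage is narrow, so I will also measure fresh and thawed portions of one preparation.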